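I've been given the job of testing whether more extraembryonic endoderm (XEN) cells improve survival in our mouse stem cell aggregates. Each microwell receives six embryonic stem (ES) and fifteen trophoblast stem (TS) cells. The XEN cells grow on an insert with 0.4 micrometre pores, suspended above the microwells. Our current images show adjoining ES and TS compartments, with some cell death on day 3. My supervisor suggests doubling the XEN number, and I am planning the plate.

Doubling XEN would worry me if all three types were mixed, because XEN grips ES more strongly than TS does and, when plentiful, can wrap it before TS attaches. Our XEN cells sit behind a membrane they cannot cross, so they cannot occupy any ES surface. I will compare the current and doubled numbers with an empty insert, keeping medium volume and aggregate seeding constant, and measure death on day 3. XEN dose findings vary between labs and may not apply here, so I will check ES–TS contact in the same images.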